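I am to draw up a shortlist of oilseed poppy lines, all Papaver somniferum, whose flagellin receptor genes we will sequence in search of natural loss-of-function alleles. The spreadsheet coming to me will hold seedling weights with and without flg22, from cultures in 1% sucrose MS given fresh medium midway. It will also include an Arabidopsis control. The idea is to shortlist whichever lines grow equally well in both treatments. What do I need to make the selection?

I need better evidence of insensitivity than that spreadsheet can give. Most responsive poppies show no clear inhibition under those culture conditions, so I could end up hunting for defects in working receptors. A good Arabidopsis result would tell me only that the flg22 is active.

I will ask for a retest with sucrose omitted and the medium never replaced. Since nobody has established which difference counts, I want both.

We will give seedlings 2–5 days on solid MS with vitamins and 1% sucrose, under 16-hour days at 23–25 °C. Then they go into 24-well plates for 5–7 days, with 500 µL of sucrose-free MS plus vitamins per well and 5 µM flg22 or water. I need at least eight weights per treatment and an independent repeat. Lines consistently lighter than their own controls, typically by a quarter, come off the list.

The remainder get a luminol test for reactive oxygen on adult leaf discs. I will send for sequencing only those that fail both assays with verified peptide.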